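A clinical microbiologist might assume that a colonised kidney stone will yield growth however it is crushed. Yet brief hand grinding can miss sparse organisms, probably because they remain inside coarse pieces that bead-beating would break apart.

Likewise, brief acid extraction serves several bacteria well for protein analysis, but yields far fewer identified peptides from Staphylococcus aureus, possibly because its wall resists opening. Both losses run in one direction, so repetition cannot average them away.

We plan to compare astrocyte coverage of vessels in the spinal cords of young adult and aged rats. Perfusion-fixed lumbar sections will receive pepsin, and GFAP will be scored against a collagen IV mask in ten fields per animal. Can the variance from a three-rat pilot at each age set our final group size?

Detection again depends on reaching something encased, which invites a consistent shortfall. Astrocytes may hide collagen as mineral hides microbes, giving precise underestimates that distort the age difference.

In adult rat brain, even healthy and pepsin-treated, GFAP-rich segments often lack collagen IV staining and drop out of the mask. Restricted access is unproven, and spinal cord needs checking.

Since we cannot pulverise the tissue, add an independent vessel label to the pilot, such as a fluorescent dextran–acrylamide cast. Verify its continuity and GFAP preservation, because in mouse brain tomato lectin can skip vessels and fluorescent gelatin can reduce GFAP-positive area. At both ages, compare coverage with and without collagen-negative segments, then set group size from the whole-network values.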